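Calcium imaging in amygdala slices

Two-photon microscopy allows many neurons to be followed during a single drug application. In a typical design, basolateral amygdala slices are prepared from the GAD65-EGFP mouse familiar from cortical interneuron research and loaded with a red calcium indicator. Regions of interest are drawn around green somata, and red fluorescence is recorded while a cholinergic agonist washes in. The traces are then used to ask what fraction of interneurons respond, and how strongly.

The green channel supplies only candidates. In this nucleus, principal neurons appear to make up about a third of the labeled population, despite the line's selectivity in cortex. Averaging all the traces would attribute their cholinergic responses to interneurons.

Before imaging, stain tissue from several animals for CaMKII and interneuron markers, ideally verifying with Slc17a7 and Gad1 probes. Omitting the excitatory marker conceals the mixture. Let p be the number of excitatory-marker-positive green cells divided by all green cells inspected. A target of N interneurons then requires imaging at least N/(1 − p) green cells, provisionally 1.5N.

Most importantly, attach an identity to each trace. Acquire a reference stack, fix and stain the slice, and match the imaged somata to the stained ones. Diameter is no substitute, because CCK basket cells are large too. Analyze inhibitory, principal and unresolved cells separately, then test the effect of including the last group. Finding almost no principal cells, when histology predicts many, suggests biased selection or misclassification.

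The one-third estimate has slender support and applies only to this line and region, so prefer the locally measured value.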